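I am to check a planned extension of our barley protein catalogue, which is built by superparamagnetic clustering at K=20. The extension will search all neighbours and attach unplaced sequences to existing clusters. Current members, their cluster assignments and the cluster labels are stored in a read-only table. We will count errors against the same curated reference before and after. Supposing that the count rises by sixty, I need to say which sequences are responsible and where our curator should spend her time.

I would hesitate to blame the additions if we were reclustering everything. When PDB sequences are rerun from K=20 to all neighbours, most of the extra SCOP errors turn up in sequences that already had a cluster.

Our table is read-only, though. An existing member cannot move or acquire a different label, and the reference is unchanged, so its score must stay the same. All sixty extra errors would belong to the attached sequences. I will report them that way and send the curator the new attachments.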